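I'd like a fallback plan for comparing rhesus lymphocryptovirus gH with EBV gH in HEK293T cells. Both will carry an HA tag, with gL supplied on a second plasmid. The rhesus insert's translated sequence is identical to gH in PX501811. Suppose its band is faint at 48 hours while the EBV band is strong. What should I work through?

Use ordinary expression troubleshooting. The sequence concern with this protein applies to constructs copied from RefSeq NC_006146.1, which differs near residue 614 and reportedly gives much less gH from mammalian constructs. Your insert matches PX501811, so that explanation is ruled out and there is nothing to change at that site.

Begin with delivery. Check plasmid concentration, DNA quality and cell health, and include a fluorescent reporter to compare transfection between wells. Next, confirm that gL is being made, and titrate its plasmid while holding the gH plasmid and total DNA constant. Then examine detection by checking transfer, loading a dilution series, and blotting the insoluble pellet as well as the cleared lysate. If your construct is secreted, include the medium.

Equal bands aren't the test of success, because the relative expression of these two homologues is not established. Keep your present insert, work through transfection, gL supply and detection in that order, and report any remaining gap as the result for these constructs under your conditions.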